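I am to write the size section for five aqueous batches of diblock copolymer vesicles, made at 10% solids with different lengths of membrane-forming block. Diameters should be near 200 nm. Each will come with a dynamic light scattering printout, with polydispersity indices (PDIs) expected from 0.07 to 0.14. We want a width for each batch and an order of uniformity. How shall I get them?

The printouts are tempting, but I would be drawing fine distinctions from an indirect summary. A width extracted from a slight bend in an averaged curve depends heavily on whatever dominates the average, so quite different populations can return the same number.

In my samples, aggregates would dominate and small spheres would barely register. That probably explains why a broad, mixed batch can read 0.08 while a much tighter one reads 0.13. My order could come out backwards. Nor can I rescale √PDI, which can be about double the true spread of a narrow batch yet fall short for a mixed one.

So a PDI under 0.1 earns no batch the word "narrow". I will first inspect all five by transmission electron microscopy, since even a good X-ray fit can miss spheres. Next I will dilute to about 1% w/w for small-angle X-ray scattering, reaching below q ≈ π/R, with R the mid-membrane radius. I will fit separate Gaussian distributions for radius and membrane thickness, allowing for instrumental smearing. The width I report, and rank by, will be the radius standard deviation over its mean, with roughly 15% counting as relatively narrow and 30% as broad.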